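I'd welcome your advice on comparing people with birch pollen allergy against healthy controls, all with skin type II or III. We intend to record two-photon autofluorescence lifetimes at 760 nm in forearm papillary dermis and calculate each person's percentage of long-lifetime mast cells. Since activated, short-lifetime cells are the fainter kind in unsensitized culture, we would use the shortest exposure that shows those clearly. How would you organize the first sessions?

Base your exposure on the long-lifetime cells. In healthy living dermis they are the faint group, with short-lifetime cells about 2.5 to 2.7 times brighter, so your rule might leave some uncounted. The evidence for that order in allergy is slim, so include both cohorts in a pilot.

Inspect faint granular objects in collagen gaps as well as obvious cells. Classify them by amplitude-weighted mean lifetime from a two-exponential fit, initially above 1,000 or below 800 ps. At matched depth and power, check whether the lowest binned counts approach background or the detection threshold. Merely passing it is true of every cell you find.

Where detection is borderline, longer exposure, extra binning or a reduced threshold is worth trying at constant, safe power, although none is known to restore missing mast cells. Clear longer exposures for safety first. Check added objects' size, shape, granularity and lifetime, because elastin and other immune cells could pass for your presumed mast cells.

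If the dimmest cells stand well clear, proceed unchanged. Otherwise adjust for them, and label percentages that shift as setting-dependent.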